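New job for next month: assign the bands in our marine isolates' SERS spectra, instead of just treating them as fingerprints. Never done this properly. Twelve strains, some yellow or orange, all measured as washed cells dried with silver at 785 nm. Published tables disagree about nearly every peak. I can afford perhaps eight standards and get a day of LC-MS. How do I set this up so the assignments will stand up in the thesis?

I would build the assignments on standards measured with your own silver, then use LC-MS to confirm that those compounds are present. Start with purines, which dominate most washed-cell SERS spectra at 785 nm, although older tables often credit the cell wall.

My eight standards would be adenine, hypoxanthine, xanthine, guanine, uric acid, AMP, adenosine and beta-carotene. The last covers the likely yellow and orange pigments, with bands near 1005, 1155 and 1520 cm⁻¹. Check those strains without silver first, and if carotenoids are obvious, buy uracil instead.

- Measure the purines at about 1, 10 and 100 µM, matching your samples' pH, salt and drying. Guanine, xanthine and uric acid dissolve more easily in a little dilute NaOH. Calibrate daily against silicon at 520.7 cm⁻¹.
- Grow three independent cultures per strain and fix the growth phase, cell density and time from washing to measurement. Water can lyse marine cells, so check viability and compare with a saline wash, remembering that chloride alters silver enhancement.
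- Split each washed suspension for cell SERS, filtered supernatant SERS and LC-MS, freezing the last filtrate at −80 °C. Include medium and wash blanks. Drying may release compounds that the filtrate misses, so freeze a cell pellet too, and extract it for LC-MS if bands appear only with dried cells.
- Fit whole spectra as non-negative combinations of the standards and inspect the residuals. Fit weights are not concentrations, because purines compete for silver. If strong bands remain, consider normally secreted pigments even when the broth is pale, as pyocyanin can dominate washed, dried P. aeruginosa in late exponential phase. Your isolates may differ, so check by comparing harvest times.
- Use the LC-MS day for targeted analysis, matching retention times and fragments to your standards. Thirty-six samples plus controls is tight, so agree the method and salt tolerance beforehand, and prioritise contrasting strains if necessary.

For stronger evidence, grow one or two strains with nitrogen-15 ammonium as the sole nitrogen source, if they will grow in defined medium. Purine bands should shift down while carotenoid bands stay put. Spiking with standards is a cheaper but weaker check.

In the thesis, label each assignment confirmed, probable or unassigned, reserving confirmed for a multi-band match with independent support.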